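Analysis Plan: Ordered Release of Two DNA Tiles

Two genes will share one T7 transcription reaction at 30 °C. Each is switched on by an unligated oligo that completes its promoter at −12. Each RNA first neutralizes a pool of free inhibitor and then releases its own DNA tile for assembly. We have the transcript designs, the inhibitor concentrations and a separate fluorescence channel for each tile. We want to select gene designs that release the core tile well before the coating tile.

The main design variable will be the strand carrying the nick. Treating the placements as equivalent would miss a roughly twofold timing difference, and reducing polymerase would slow both genes.

The core gene will have a continuous non-template strand and an activator that completes the template strand, which should give nearly intact speed. The coating gene will have a continuous template strand and a split non-template strand to slow it deliberately.

Each transcript will first be tested with both placements, an intact promoter and no activator, using one enzyme batch. Activator will otherwise be at least equimolar. We will titrate DNA up to 100 nM and polymerase over 1–4 U/µL, recording onset delay and half-response time. Saturated endpoints will not be used to rank rates.

Assuming steady transcription and fast one-to-one binding, we will estimate rates from this relation:

Half-response time = lag + (free inhibitor + half the target concentration) / RNA production rate.

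Slowness with a non-template nick will not alone count as failed annealing. The twofold expectation has limited, indirect support, so our own timings will set the schedule.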